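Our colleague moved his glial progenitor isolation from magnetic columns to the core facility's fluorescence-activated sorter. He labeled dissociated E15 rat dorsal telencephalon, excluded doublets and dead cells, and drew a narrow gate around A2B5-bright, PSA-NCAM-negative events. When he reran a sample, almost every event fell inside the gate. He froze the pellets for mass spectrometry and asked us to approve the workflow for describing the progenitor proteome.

The rerun confirms only the surface phenotype. In this tissue, roughly four fifths of A2B5+/PSA-NCAM− cells are postmitotic neurons, so narrowing the gate cannot purify progenitors.

He should sort again and grow the cells for about seven days on fibronectin/laminin in serum-free DMEM/F12 with N2-type supplements and 10 ng/mL bFGF, passaging twice and discarding floating cells. Neurons drop out because they attach weakly and survive poorly there. Before collecting pellets, he should confirm that a sister culture lacks βIII-tubulin. The resulting proteome should be labeled culture-expanded.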